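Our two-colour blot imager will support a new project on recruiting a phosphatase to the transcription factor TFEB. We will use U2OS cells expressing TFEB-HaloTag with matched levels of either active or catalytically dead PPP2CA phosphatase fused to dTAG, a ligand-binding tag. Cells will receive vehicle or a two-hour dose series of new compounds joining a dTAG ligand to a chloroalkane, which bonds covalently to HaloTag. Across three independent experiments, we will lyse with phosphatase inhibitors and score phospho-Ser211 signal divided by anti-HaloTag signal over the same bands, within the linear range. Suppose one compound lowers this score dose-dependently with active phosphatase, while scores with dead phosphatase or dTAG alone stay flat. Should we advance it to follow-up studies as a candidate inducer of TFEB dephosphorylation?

A falling ratio could reflect less phospho-Ser211 signal or more anti-HaloTag signal, so we should first consider what the compound does to detection. It stays covalently attached to HaloTag through electrophoresis and might alter antibody binding or add fluorescence in one channel. However, the same adduct forms in cells with dead phosphatase or dTAG alone. Any such distortion would move those scores too, and they stay flat.

The compound might instead inhibit mTORC1 or stress lysosomes, either of which lowers Ser211 phosphorylation without recruiting anything. That should also appear in the control cells. Likewise, tethering a bulky protein to TFEB could obstruct the kinase or displace the 14-3-3 proteins that cover this site, but the dead phosphatase brings essentially the same bulk at the same expression level. Overexpressing active PPP2CA could lower phosphorylation by itself, although that is already present in its vehicle sample and would not alone produce a dose response.

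Changes in TFEB abundance or mobility also deserve a thought. Dephosphorylated TFEB runs faster, but we read both colours over the same bands, so numerator and denominator describe the same population. Within the linear range, uneven loading or general protein loss divides out. Selective destruction of the phosphorylated form would have to occur within two hours and require both compound and phosphatase activity, which is a much more strained explanation than phosphate removal.

Finally, the recruited enzyme could keep working after lysis, which would depend on both dose and catalytic activity. We are lysing with phosphatase inhibitors, though, and PP2A is readily blocked by the usual serine and threonine phosphatase inhibitors, so we have no particular reason to suspect a reaction in the tube.

Yes, we should advance the compound as planned. A dose-dependent decrease across three independent experiments, seen only with the active enzyme, makes us fairly confident that it is a sound candidate inducer of TFEB dephosphorylation at Ser211.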